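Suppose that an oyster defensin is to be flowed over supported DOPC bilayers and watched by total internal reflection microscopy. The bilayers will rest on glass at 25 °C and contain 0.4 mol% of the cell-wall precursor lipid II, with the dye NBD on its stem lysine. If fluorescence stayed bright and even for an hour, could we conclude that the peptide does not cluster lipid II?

Every target molecule in this experiment is a modified one. An added group can hinder contacts while leaving its carrier plentiful and properly placed. In worms, a fluorescent tag weakens the developmental protein LIN-28 without reducing its abundance, so mutations that disturb untagged animals appear harmless.

Here the dye occupies the pentapeptide stem, which the defensin may need to grip. Brightness shows only that the probe is present, and a real ability to cluster could be missed.

The conclusion would therefore be premature. In giant vesicles, the lysine label can completely hide clustering by a stem-binding fungal defensin, probably through interference by the dye. For the oyster peptide this is a suspicion to test. Repeat with NBD at the far end of the undecaprenyl tail, leaving the headgroup unmodified. Then look for assembly without dye, by atomic force microscopy on bilayers with 1 mol% native lipid II and on bilayers with none.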